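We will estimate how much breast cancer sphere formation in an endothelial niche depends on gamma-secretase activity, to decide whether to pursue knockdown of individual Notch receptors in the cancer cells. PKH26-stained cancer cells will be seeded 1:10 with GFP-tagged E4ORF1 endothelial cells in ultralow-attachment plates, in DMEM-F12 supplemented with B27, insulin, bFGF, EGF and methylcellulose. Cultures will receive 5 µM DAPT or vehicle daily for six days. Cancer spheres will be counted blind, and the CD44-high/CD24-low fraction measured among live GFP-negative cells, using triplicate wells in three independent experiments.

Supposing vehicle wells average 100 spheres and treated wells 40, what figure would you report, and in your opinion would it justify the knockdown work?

DAPT blocks gamma-secretase, preventing the cleavage that releases the active intracellular domain of Notch receptors. In a co-culture it reaches both cell types, so it is natural to ask whether spheres might decline because their endothelial support dies. That would require substantial endothelial loss. However, E4ORF1 sustains these cells through Akt signalling, 5 µM is an ordinary working dose, and Notch inhibition generally encourages endothelial sprouting and proliferation. They also start in tenfold excess, so modest losses would leave ample support. Endothelial death is therefore an unlikely explanation for a fall this large.

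I would report a 60% reduction in sphere formation, calculated as (100 − 40)/100, with a confidence interval based on the three independent experiments. About 60% of sphere formation in this niche is thus sensitive to gamma-secretase inhibition at this dose.

An effect of that size, consistent across experiments, justifies the knockdowns, and a parallel fall in the CD44-high/CD24-low fraction would strengthen the case. Silencing individual receptors will then test whether Notch in the cancer cells carries the effect, and through which receptor.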